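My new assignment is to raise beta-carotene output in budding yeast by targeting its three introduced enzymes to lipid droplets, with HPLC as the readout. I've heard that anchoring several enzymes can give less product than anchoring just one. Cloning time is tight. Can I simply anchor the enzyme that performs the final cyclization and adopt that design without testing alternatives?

I can start there without building any combination. The enzyme with the most hydrophobic substrate is the best first bet, and the cyclase acts on very hydrophobic lycopene. I'll face it inward, keep the anchor's hinge, and check location by microscopy and orientation by protease protection.

What I can't do is declare it the best design untested. Losing over half the yield with multiple anchors is known for prodeoxyviolacein in yeast with enlarged droplets. Other labs get different outcomes, and for yeast sterols a combination can tie or edge ahead. Neither result is established as the norm, so my pathway needs its own check before I claim a winner.

I'll measure the cyclase fusion against the parent now, then screen the other enzymes singly as time allows. Any later combination must grow beside both the parent and the best single fusion, in triplicate with matched promoters and copies, because beating the parent alone could hide a loss. I'm ordering the cyclase construct as my working default.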